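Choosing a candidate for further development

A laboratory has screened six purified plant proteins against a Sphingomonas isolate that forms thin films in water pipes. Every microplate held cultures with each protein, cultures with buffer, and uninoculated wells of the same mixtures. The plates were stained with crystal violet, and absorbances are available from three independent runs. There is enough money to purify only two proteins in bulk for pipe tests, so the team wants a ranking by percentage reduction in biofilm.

The ranking depends on the blank used to calculate each percentage. Subtracting each protein's own sterile wells assumes that it adds equal staining with and without bacteria. Yet protein alone can stain more heavily than a culture containing it. That subtraction can therefore send the strongest dye retainer to the top of the list, even if it inhibits nothing.

1. For each plate and protein, average the identically processed replicates of the treated culture (Cp), buffer culture (Cb), sterile protein medium (Sp) and sterile buffer medium (Sb). Plot these raw values.
2. Confirm that Cb lies clearly above Sb. Otherwise, there is too little biofilm to rank inhibitors.
3. Blank both cultures with Sb. Their difference is D = Cp − Cb, and the percentage reduction in staining is −100D/(Cb − Sb). Test D across the independent runs.
4. Tabulate each protein's interference, I = Sp − Sb, in its own column.
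5. Flag proteins for which Sp clearly exceeds Cp. A background cannot exceed the total that contains it, so neither subtract it nor round the negative result to zero and call it complete inhibition. An unflagged protein's background is not necessarily additive.
6. Bracket each effect. If a fraction f of the interference persists in culture, the true effect is D − fI. Assuming f is between zero and one, it lies between D − I and D, apart from sampling error.

Advance proteins with clearly negative D, which extra dye retention cannot explain. Record a D near zero as no detectable change in staining, and treat a positive D below I as a possible artefact. Where overlapping brackets could change the selection, use microscopy or viable counts of attached cells before paying for purification.

How often proteins interfere this way is unknown, so inspect every candidate. The blank hardly matters where I is negligible, and separate blanks are valid where background is demonstrably equal with and without cells.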